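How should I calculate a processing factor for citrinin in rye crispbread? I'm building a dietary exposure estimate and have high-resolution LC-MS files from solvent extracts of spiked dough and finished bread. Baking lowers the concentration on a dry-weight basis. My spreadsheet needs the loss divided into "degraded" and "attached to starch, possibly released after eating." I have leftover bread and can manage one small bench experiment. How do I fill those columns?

The usual first move is a methyl glucoside model, but it could put a false zero in your bound column. It can consume citrinin without giving detectable conjugates. Your solvent extracts will also miss polymer-bound material.

Instead, dry 200 µg citrinin onto 100 mg moistened soluble starch and heat at 140 °C for an hour. Digest in 2 mL water with 100 µL heat-stable α-amylase (95 °C, 30 minutes), precipitate with four volumes of acetonitrile, centrifuge and dilute. Search for citrinin + sugar − H₂O − CO₂ at m/z 369.154 and 531.207, since the intact ester hardly registers. Evidence for these assignments is limited, so compare against each ingredient heated alone and check for fragment 207.102.

Use that digest to develop triple-quadrupole transitions for 369, then analyze bread digested with amylase followed by amyloglucosidase.

Calculate your factor as free citrinin after baking divided by that before. List decarboxycitrinin, conjugates and an unexplained remainder separately. Conjugates calibrated against citrinin are semiquantitative and probably underestimated, and these measurements establish neither gut release nor toxicity.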